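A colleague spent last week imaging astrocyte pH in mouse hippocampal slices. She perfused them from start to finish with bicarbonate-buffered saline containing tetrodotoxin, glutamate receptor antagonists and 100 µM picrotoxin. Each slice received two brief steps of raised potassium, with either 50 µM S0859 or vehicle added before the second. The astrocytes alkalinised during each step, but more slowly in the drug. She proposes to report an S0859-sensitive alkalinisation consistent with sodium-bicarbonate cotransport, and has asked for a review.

Traces like these arise because raised potassium depolarises astrocytes, favouring inward transport of sodium and bicarbonate by an electrogenic cotransporter. The incoming base raises intracellular pH, and inhibiting the transporter slows that rise.

S0859 becomes hard to interpret when the signal depends on GABA-A receptors. At 50 µM it can abolish their responses within minutes while leaving glutamatergic currents working, although the evidence is limited to cultures. Had she driven the astrocytes through an intact circuit, the drug might have changed their signal by disinhibiting nearby neurons. She would then have needed receptor conductance measurements and an independent manipulation of the transporter.

Her saline, however, contained picrotoxin from start to finish, and she supplied the stimulus directly. The receptors were already blocked during the first step and in every vehicle slice. Their inhibition therefore cannot account for the difference, and she can proceed with the ordinary analysis.

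First, she should convert fluorescence to pH using her calibration and note the pH just before each step, since starting pH affects both buffering and transport.

Second, she should fit the initial slope of each alkalinisation over the same time window. Multiplying by total buffering capacity at that pH gives the net base flux.

Third, she should divide the second flux by the first for each slice. The vehicle ratio captures any change due to time and repeated stimulation.

Fourth, she should calculate the inhibited fraction as 1 − (mean drug ratio/mean vehicle ratio), with an uncertainty estimate that accounts for slices coming from the same animal.

Her proposed wording is appropriate. It describes a drug-sensitive transport signal without assigning it to a particular isoform. The report can go ahead with no additional GABA-A experiments.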